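A tenth of the usual plasmid dose can make more PC-3 cells express a delivered gene. These cultured human cells are sensitive to foreign DNA, and the full dose probably sets off defences that suppress expression.

Similarly, weakening carbon–hydrogen bonds helps simulated hydrocarbons join into ribbons inside a nanotube, until so much edge hydrogen is lost that the carbon rolls into cages. In each case, too much of a helpful input reduces the product.

**Exercise**

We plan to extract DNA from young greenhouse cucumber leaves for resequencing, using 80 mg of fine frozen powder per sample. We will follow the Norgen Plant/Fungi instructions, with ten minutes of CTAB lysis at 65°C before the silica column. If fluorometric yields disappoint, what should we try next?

**Solution**

The plan drives a step hard without testing a gentler setting, so it may already be past its peak. Heat stands where plasmid dose and bond weakening stood. Its unwanted effect may be dissolved polysaccharide that hampers binding, in which case heating harder could lose more DNA.

With this kit, room-temperature lysis beats 65°C in squash, melon and watermelon. Cucumber is related but untested, so check. Divide about ten frozen powders into equal masses, and lyse for ten minutes at either 25°C or 65°C, changing nothing else. Take the geometric mean of the paired yield ratios, and compare A260/A230 and gel integrity. Adopt 25°C if it gives more DNA of at least equal quality.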